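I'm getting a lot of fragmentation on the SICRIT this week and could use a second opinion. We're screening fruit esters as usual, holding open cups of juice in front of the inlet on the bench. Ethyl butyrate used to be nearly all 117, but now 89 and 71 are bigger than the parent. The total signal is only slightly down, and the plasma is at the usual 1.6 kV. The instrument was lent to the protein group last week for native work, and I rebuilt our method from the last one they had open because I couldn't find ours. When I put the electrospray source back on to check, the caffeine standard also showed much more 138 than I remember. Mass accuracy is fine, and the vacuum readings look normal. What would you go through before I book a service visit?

My best bet is that you inherited the protein group's ion transfer settings. Native methods often use strong in-source activation to strip solvent from proteins, and that easily breaks small esters. Your 89 and 71 are the usual fragments of protonated ethyl butyrate, and the extra 138 from caffeine on electrospray puts the cause downstream of the SICRIT.

Save a copy of the current method, then check these in order:

- Look at the in-source energy, which may be called in-source CID, cone voltage, fragmentor or declustering potential. Set any added in-source CID to zero, or try a cone voltage around 15 to 20 V. Turn off in-source trapping if you have it.
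- Check the collision cell, since energy can be applied even in a full scan. Switch off all-ion fragmentation and return to the small-molecule default.
- Reset the funnel or S-lens RF and any high-mass mode, because high RF can both fragment and lose light ions.
- Compare the inlet temperature with your usual value. If it is higher, lower it in 25 °C steps and let it settle.

The quickest test is to infuse caffeine while electrospray is fitted and lower one setting at a time, watching the ratio of 138 to 195. Voltage changes should show within seconds. Then fine-tune on the SICRIT with dilute ethyl butyrate, aiming for mostly 117 without losing much signal.

You can probably recover your original settings from an old raw file, since most store the method and instrument readbacks. Check the tune file too, as it is often saved separately.

If that fails, load a factory small-molecule tune and ask the protein group whether they changed any gases or hardware. I would only book service if the fragmentation persists with your old settings restored, or the readbacks don't follow the setpoints. Afterwards, keep a read-only copy of the method and rerun this week's samples, as their ratios won't be comparable.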